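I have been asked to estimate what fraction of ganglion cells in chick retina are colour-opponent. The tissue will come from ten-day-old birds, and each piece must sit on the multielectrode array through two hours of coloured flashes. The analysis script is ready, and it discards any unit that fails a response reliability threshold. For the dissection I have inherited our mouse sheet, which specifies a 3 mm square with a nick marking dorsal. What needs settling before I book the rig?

The shape needs settling first. In chick retina, corners tend to start spreading depression, a wave of depolarisation that can suppress the whole piece, and a nick adds more corners. My script would discard the silenced cells, or mistake a change between colour blocks for a colour preference. The fraction would then partly reflect the dissection.

I will work under infrared in oxygenated, high-magnesium Ringer, although magnesium alone won't make a square safe. While flattening central dorsal retina on filter paper, I will note where it folds. Then I will cut 2–3 mm from an area that never folded, going smaller if necessary, and round every corner before transfer. A sketch can record dorsal. In the chamber I will trim off the forceps marks in a smooth curve.

Rounding rests on bench experience and its separate benefit is unmeasured, so I need my own check. I will watch for a moving milky front and repeat one reference flash between colour blocks. Only pieces that respond steadily throughout will count towards the fraction.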